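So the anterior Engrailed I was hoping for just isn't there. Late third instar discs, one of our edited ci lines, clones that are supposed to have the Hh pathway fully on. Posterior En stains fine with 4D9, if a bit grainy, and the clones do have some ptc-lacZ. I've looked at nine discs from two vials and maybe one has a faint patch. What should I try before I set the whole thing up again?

My best bet is that the discs are a little young or the clones aren't as fully on as intended. Anterior En appears late and needs much more Hh activity than ptc-lacZ does, so some lacZ without En is quite plausible.

First, go back to your slides and look for the normal strip of En just anterior to the boundary, overlapping the endogenous ptc-lacZ stripe. Then compare lacZ in the clones with that stripe at the same unsaturated settings. Score only anterior pouch clones, since En responds poorly elsewhere, and check that your faint patch isn't posterior tissue in a fold.

If the normal strip is missing too, suspect age or staining, although the edited Ci could also be responsible if it's the only Ci in the disc. Take the oldest wandering larvae left in those vials and stain them alongside wild type. Grainy posterior En suggests you could miss the weaker anterior signal, so fix for 20 minutes in fresh 4% formaldehyde, incubate in 4D9 overnight at 4°C (try about 1:5 for supernatant), and use a bright, freshly spun secondary. Set the exposure for the anterior strip, even if the posterior saturates.

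If the strip is there but clone lacZ is below the stripe's peak, activation is probably partial. Check what's driving it, because losing cos2 or Pka-C1 stabilises Ci without fully activating it through Fused, and ptc null clones are a better test for En. That applies even to cos2 clones with activated Fused if your edit removes Fused sites, since such variants may need Cos2 to respond. If you're already using ptc, confirm the allele is a null and check your ci dosage, since one copy may give a weaker response than two.

The remaining possibility is that your edited Ci can't reach top activity, which would be a result. If you do set up again, run the same clones with a wild-type edited allele at matching copy number, and examine 15 to 20 discs each. En in those clones but not yours would point to the edit.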